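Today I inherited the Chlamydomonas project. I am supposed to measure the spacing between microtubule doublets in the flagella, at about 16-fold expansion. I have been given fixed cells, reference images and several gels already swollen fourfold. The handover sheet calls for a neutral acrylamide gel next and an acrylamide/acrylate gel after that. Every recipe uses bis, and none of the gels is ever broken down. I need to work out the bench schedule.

Above all, I need to exhaust each gel's leftover vinyl groups before casting another inside it. That means 2.5 hours on a gentle shaker at 37 °C in 0.2% ammonium persulfate and 0.2% TEMED, made up in pure water without any monomer.

If I just follow the sheet, bis that reacted at only one end can link the old mesh to the new one. Linked meshes may swell less or lopsidedly, and I could mistake that for altered doublet spacing. Longer rinses won't remove something that is part of the polymer.

I do still need to rinse out the initiator, or my next solution could set while soaking in. I'll allow 30 minutes in water at 37 °C and 30 at room temperature. The neutral gel will have reactive ends too, so I'm booking two 3.5-hour slots, one on either side of that casting.

I have no firm evidence of how much flagella will benefit. I'll split a gel, treat only half, and compare enlargement, distortion and staining before I consider changing the cross-linker.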